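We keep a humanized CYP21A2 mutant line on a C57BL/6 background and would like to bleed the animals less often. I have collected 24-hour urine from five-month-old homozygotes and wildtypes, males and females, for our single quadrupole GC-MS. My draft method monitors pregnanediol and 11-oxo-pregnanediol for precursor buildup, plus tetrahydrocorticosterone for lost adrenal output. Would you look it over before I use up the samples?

I would change the main analyte to tetrahydroprogesterone with three extra hydroxyl groups, tentatively assigned to carbons 6, 11 and 16. It rises strongly in mutants of either sex. You are right to follow progesterone, but your two diols assume human-style metabolism, and mice add more hydroxyls. The diols might still change, yet monitoring only their ions risks missing the established peak.

Demote tetrahydrocorticosterone to a supporting measurement in females. It cannot separate your males, because you should expect none to be detectable in either genotype.

Start with full scans of methyloxime-trimethylsilyl derivatives, matching mutants to wildtypes by sex and keeping unknown peaks. The parent mass is 366. Adding 29 for the ketone and 288 for four hydroxyls predicts 683, with fragments at m/z 652 and 562. Tetrahydrocortisol gives those masses too, so review the retention index and full spectrum before selecting ions to monitor.

Until you have authentic material, treat the assignment as tentative and concentrations as semiquantitative. Diagnostic accuracy has not been established, so derive your own male and female thresholds, then confirm them in other genotyped mice against plasma progesterone before reducing the bleeds.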